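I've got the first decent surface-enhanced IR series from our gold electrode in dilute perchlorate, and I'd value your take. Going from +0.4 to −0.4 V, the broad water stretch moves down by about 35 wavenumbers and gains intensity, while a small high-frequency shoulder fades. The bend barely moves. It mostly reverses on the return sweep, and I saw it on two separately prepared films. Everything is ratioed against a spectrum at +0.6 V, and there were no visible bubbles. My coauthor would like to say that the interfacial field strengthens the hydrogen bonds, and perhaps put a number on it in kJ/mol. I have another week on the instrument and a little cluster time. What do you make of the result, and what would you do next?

This looks like a real, potential-dependent restructuring of interfacial water, given the reversibility and the two films. My best bet is that water reorients, with more hydrogens toward the gold, as perchlorate leaves the interface. Stronger hydrogen bonding may contribute, but these spectra don't establish it, and I wouldn't quote kJ/mol.

Surface enhancement favors transition dipoles normal to the metal, so reorientation alone changes intensity. The shoulder could be weakly bonded water associated with perchlorate, and losing it would pull the band center down without any individual bond strengthening. A direct Stark shift can also lower the frequency while binding barely changes. The bend is less sensitive, so its stability settles little. Remember too that these are difference spectra, where overlapping gains and losses can exaggerate a shift.

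I'd spend the first two days on 100 mV steps in both directions, returning to the reference regularly to track drift. Follow perchlorate near 1100 cm⁻¹ if your prism transmits there, and see whether the shoulder tracks it. Estimate the potential of zero charge from the capacitance minimum and re-ratio against that. Then test whether fixed bands with changing amplitudes describe the series. If so, changing populations are enough to explain it.

Give the next three days to dilute HOD, around 10% H in D₂O, which is the most informative experiment here because it removes most vibrational coupling. A continuous shift of the isolated OH band would support a changing local environment, though it would still include the Stark effect. Use the remaining time for a tenfold change in perchlorate concentration and a repeat on a fresh film.

On the cluster, compare frozen and relaxed intermolecular geometries for small water clusters in a field, to gauge direct versus structural shifts. To see whether a red shift comes with strengthening, calculate the binding energy against monomers optimized in the same field, since the H···O distance can stay nearly constant as binding grows. Small clusters may respond differently from a liquid network, so this won't supply a kJ/mol value for your interface. A converged electrode simulation is probably beyond your budget.

For now, you could offer your coauthor this: "The OH stretch shows a largely reversible red shift at negative potentials, consistent with changes in interfacial water orientation and hydrogen bonding."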